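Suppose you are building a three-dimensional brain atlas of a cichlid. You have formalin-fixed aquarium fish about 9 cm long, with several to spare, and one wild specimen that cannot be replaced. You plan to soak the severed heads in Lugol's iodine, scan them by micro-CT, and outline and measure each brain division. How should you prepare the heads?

**1. Why is it not enough to watch for artefacts from bone and teeth, and what should you do about it?**

The eye lenses take up iodine strongly and can create artefacts of their own, probably by hardening the X-ray beam. The evidence is anecdotal and concerns goldfish and bamboo sharks, so a cichlid brain may or may not be affected.

Wherever intact eyes are unnecessary, remove both lenses before staining. Cut a small opening at each corneal margin, sever the suspensory ligament and lens muscle, and lift the lens out, keeping the eye cup in its socket. This is cheap and yields usable brain scans, though it has not been shown to beat higher voltage, filters or software correction.

**2. How should you stain, check and measure the heads?**

Borrow the schedule for a goldfish of that length as a starting point. Stir each head at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide (both w/v) for 4 days, renewing it daily. Scan at each renewal, looking for sharp brain edges, a fairly even interior, and no streaks or distorted grey values near the orbits.

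Judge by the division you need. In goldfish the cerebellum lags, the olfactory bulbs are ready in 2 days, and the front of the brain can overstain by the end. Correct sizes division by division, because staining takes about a sixth off the width, ranging from a tenth to a quarter.

**3. What should you do with the wild specimen?**

Leave it uncut while you test an aquarium spare. Stain and scan the spare with whole eyes, remove its lenses, and rescan at once with identical settings. If artefacts in the brain disappear, remove the lenses from the fish you may dissect and use those for the affected parts of the atlas. If the brain looks the same, stain the wild head with its eyes intact.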